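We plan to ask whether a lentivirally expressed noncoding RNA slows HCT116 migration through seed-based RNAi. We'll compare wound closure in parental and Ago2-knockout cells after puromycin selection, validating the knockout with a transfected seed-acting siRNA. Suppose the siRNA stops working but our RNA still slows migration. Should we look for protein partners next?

You would be disabling one component and watching only the final outcome. Wherever a second route reaches that outcome, the disabled one looks unimportant. In serum-grown endothelial cells, for instance, two proteases clip annexin A2 to nearly the same size, so inhibiting either leaves a similar band on a blot.

Your second route could be Ago1, Ago3 or Ago4, since seed repression needs no slicing. You might therefore abandon RNAi while it is still slowing the cells.

In HCT116 toxicity assays, Ago2 loss can stop transfected siRNAs while expressed shRNAs keep working, possibly because sustained expression favours other Argonautes. Results vary between labs, so check this before seeking partners. Express at least two known seed-acting shRNAs and a scrambled control, matching your vector, selection and timing. Confirm expression and compare each with scrambled within each genotype. If they remain active, report only that Ago2 isn't required. Persistently slow migration argues against RNAi only if the expressed controls lose their effect.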